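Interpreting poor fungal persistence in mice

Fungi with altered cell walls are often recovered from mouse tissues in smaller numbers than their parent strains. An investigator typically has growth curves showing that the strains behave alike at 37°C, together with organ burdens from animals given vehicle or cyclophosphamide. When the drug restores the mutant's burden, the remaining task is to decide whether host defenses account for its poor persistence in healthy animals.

Measure growth across the host's actual temperature range, and compare animals at matched core temperatures before attributing rescue to immunity. Mice cycle from about 36.5°C at rest to almost 38°C during nightly activity. Some mutants tolerate 37°C but fail at 38°C. Because cyclophosphamide can cool mice by roughly 1°C, it may rescue such strains independently of immune suppression.

Begin with parent, mutant and complemented strains at 36, 37, 38 and 39°C, alongside their routine culture temperature. Use both liquid cultures and dilution spots, which can reveal defects of different severity. Check medium-filled inner and outer wells with a calibrated probe, aiming for ±0.2°C.

At each temperature, calculate the mutant's growth rate divided by the parent's from at least three independent runs. A falling ratio identifies sensitivity beyond any slowing of the parent. Locate the decline in 0.5°C increments and verify that complementation corrects it.

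Next, record core temperatures in both treatment groups before and throughout the experiment. Cover both light and dark phases, since daytime readings miss the peak. Confounding is plausible when the ratio is poorer at vehicle temperatures, and unlikely when relative growth and viability remain constant across the recorded range.

Express each group's deficit as mean log10 parent burden minus mean log10 mutant burden. Either mechanism can reduce it, so a strain-by-treatment interaction is insufficient. To separate them, use targeted depletion with confirmed efficacy and unchanged temperature, or warm treated animals to match controls. Rescue abolished by warming supports a thermal cause. Rescue that remains supports immunity or another drug effect, which in the gut includes changes to the mucosa and microbiota.

The thermal explanation rests on limited, indirect evidence from the lung and does not exclude an immune contribution. Establish the growth threshold and the extent of cooling in each new system.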